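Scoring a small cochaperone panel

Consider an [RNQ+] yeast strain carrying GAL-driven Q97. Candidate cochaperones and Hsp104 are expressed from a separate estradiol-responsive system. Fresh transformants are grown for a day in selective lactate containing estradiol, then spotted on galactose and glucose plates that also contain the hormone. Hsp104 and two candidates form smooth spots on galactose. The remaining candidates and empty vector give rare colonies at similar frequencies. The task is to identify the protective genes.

Compare each candidate with empty vector at the same dilution on the existing galactose plates. Confirm comparable loading on glucose, note how far down the series continuous growth extends, and require agreement among independent transformants. By this standard, the two candidates with smooth spots go forward to retransformation and a check of Q97 expression.

Direct plating needs more caution when candidate and polyQ both depend on galactose. They then start accumulating together, and aggregation can outrun protection, leaving even a good suppressor with only scattered colonies. Such experiments benefit from an overnight galactose preculture and from counting colonies against the vector control.

In this example, estradiol switched the candidates on a day before the cells met galactose. The proteins had their head start, and the smooth Hsp104 spots show that the assay detects rescue. No galactose preculture is needed. The rare colonies in the other rows occur at the vector frequency and can be treated as spontaneous escapers. Report those candidates as showing no suppression under the conditions used, and bear in mind that growth alone does not reveal how the two hits work.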